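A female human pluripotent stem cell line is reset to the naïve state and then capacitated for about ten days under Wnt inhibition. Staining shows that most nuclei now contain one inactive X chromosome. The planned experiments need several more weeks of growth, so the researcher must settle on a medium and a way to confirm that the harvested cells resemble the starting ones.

Most people would continue Wnt inhibition with XAF (XAV939, Activin A and FGF2). Yet establishing silencing does not guarantee maintaining it: XIST can vanish within about seven weeks in XAF, while persisting in E8. Therefore, expand in E8.

The readout follows from the biology. XIST coats the inactive X and recruits H3K27me3, so count nuclei lacking both domains as eroded. XACT can linger on a newly silenced chromosome, so two XACT signals alone prove nothing. Evidence across lines is thin, so repeat your count at three weeks and at harvest.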